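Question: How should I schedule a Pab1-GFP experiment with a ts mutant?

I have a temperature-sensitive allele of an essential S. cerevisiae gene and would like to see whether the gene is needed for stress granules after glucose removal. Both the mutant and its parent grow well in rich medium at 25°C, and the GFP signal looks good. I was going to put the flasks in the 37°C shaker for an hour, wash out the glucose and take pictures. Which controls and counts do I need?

Best answer: First, cut that hour to about 10 minutes. An hour at 37°C can inhibit granule formation even in wild type. Your mutant could then look defective against its unheated control, or a real defect could vanish because the parent makes hardly any granules either. Seeing no foci in heated, fed cells will not reveal this, since it says nothing about whether they can still respond.

1. Pilot the entire procedure on the parent, with holds of 0, 10, 20, 30 and 60 minutes at 37°C. Calculate induction by subtracting the percentage of fed cells with foci from the percentage of starved cells with foci. Use only a hold that leaves induction close to the unheated value. The timings rest on one laboratory's work, so this check matters.
2. Grow both strains to mid-log phase at 25°C and divide each culture.
3. Keep one portion at 25°C. Resuspend the other in glucose-containing medium already at 37°C and hold for 10 minutes.
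4. Wash each portion into glucose-free medium at its own temperature, with a parallel wash in glucose medium. Wait 10 minutes.
5. Image at once. Score coded images, counting at least 100 cells per condition in each of three biological replicates.
6. Test the genotype-by-temperature interaction. You are looking for a substantially greater loss of induction on warming in the mutant than in the parent.

If the parent gives few granules, make the hold shorter or cooler. Do not starve for longer, because granules can start dissolving by 30 minutes, and slow mutants get time to catch up.

If the mutant looks normal, the brief shift may have left its protein working. Try an hour at a semi-permissive 33°C, or use a repressible promoter with about 2.5 hours of doxycycline. A negative remains inconclusive until you show that the protein or its activity is gone.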